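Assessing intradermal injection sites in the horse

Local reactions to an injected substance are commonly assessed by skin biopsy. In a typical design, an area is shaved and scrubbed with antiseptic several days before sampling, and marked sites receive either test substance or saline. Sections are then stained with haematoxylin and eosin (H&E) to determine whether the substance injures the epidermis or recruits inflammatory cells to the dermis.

When the epidermis is an endpoint, consider clipping gently before injection and shaving only immediately before biopsy. Early shaving and scrubbing can leave microscopic ulcers and mixed perivascular dermatitis days later, even in outwardly normal skin. Controls share this injury, which can mask epidermal treatment effects. Late shaving gives inflammation little time to develop, but the remedy is untested and healing time is unknown, so take pilot biopsies.

Prepare every injection site alike, including any local anaesthetic. Sample prepared, uninjected skin and untouched skin as well. Include horses given only vehicle, because systemic responses may raise cell counts at a treated horse's saline sites.

Score the epidermis, papillary dermis and reticular dermis separately on coded slides. Since H&E scores can miss differences, stain for calprotectin and average the positive myeloid cells in five random fields per dermal layer. Exclude epidermis and hair sheaths, which also stain, and compare sites within each horse.

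Attribute ulceration to treatment only where it exceeds the preparation background. Matching an ulcerated control does not demonstrate epidermal safety.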